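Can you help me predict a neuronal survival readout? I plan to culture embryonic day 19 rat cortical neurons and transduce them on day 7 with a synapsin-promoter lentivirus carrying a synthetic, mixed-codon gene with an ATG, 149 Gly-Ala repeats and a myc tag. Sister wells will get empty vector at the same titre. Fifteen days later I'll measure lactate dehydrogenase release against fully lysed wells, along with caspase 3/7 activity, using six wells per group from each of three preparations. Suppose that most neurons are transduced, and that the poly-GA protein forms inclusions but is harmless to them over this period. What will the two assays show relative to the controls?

With the protein assumed harmless, any excess death would have to come from another part of the treatment. The transcript is one candidate, since GGGGCC repeat RNA can form stable structures, bind proteins and support translation in other frames. Here, however, the 149 repeats occupy about 900 nucleotides of mixed codons, which breaks up the repeated sequence behind those effects. The RNA will still be GC-rich, but it would need to sequester a substantial share of an essential factor. A few integrated synapsin-driven copies should yield roughly tens to hundreds of transcripts per neuron, against many thousands of copies or more of typical RNA-binding proteins. RNA toxicity is therefore unlikely. Matching the titre also largely balances the stress of transduction.

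The other question is whether the assays still have useful range at day 22 in culture. Caspase activation lasts hours in a dying cell, while released lactate dehydrogenase decays over roughly hours to days and is removed by feeding. Both therefore report mainly recent death. That could conceal an early wave of toxicity, but none is expected under this premise. Ageing cultures will have some background death, shared between sister wells, and it would need to approach the fully lysed signal to exhaust the range. Reasonably healthy cultures should be far below that.

Both assays should therefore match the empty-vector controls within ordinary scatter. Lactate dehydrogenase release should be a similar modest fraction of the fully lysed value in both groups, perhaps 5 to 20% as a rough estimate depending on feeding and culture health. Caspase 3/7 activity should be about 1.0 times control. Abundant myc-positive inclusions would not by themselves raise either signal.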